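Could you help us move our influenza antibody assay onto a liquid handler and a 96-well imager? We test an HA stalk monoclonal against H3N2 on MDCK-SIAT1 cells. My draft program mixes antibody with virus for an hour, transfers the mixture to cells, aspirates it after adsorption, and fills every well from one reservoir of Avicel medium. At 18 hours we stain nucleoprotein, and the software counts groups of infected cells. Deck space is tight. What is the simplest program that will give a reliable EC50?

Give the deck space to an overlay dilution plate. Your shared reservoir leaves the cells without antibody while infection spreads, and your imager scores only infections that have spread. A stalk antibody can do most of its work during that period, so the draft could make it look about ten times weaker.

Adsorb virus for one hour at 37°C, at a dose giving well-separated foci. Aspirate, then dispense 0.5% Avicel containing the full final antibody concentration, in eight threefold steps around the expected EC50. Keep your 18-hour stain. Lock the software to groups of at least five cells, since accepting single cells would hide blocked spread. Fit 100 × (1 − treated count / untreated count) against log concentration.

The premixing station can probably go, but the supporting evidence is slim. Run triplicates with antibody throughout, in the overlay alone, and as drafted, extending that last series to about 100 times the expected EC50. Remove the station if the first two agree within replicate scatter. Save the timing and size cutoff with every result.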